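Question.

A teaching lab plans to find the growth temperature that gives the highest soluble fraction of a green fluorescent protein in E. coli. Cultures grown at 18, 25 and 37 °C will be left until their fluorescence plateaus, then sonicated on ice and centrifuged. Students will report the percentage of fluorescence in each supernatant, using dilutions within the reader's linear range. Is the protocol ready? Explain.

Model answer. Unequal maturation is the obvious concern, but every culture is allowed to reach its plateau.

The weaker point is that an entire fraction is being named after one thing it contains. When other material gives the same signal, the named quantity comes out too high, especially where it is scarce. In gland RNA sequencing, for example, some genes have an unexplained excess of reads outside the coding region, making a minor peptide seem a major product.

Here the extra signal could come from protein that has folded and become fluorescent but has also aggregated. Sonication can transfer it to the supernatant, probably as particles too fine to sediment. The temperature causing most aggregation could be flattered most, and students might conclude that temperature makes no difference.

The protocol should instead measure extraction by mild detergent, with no sonication. Add 4 mL of B-PER per gram of wet cells, rock for 15 minutes at room temperature, and centrifuge above 20,000 × g for 10 minutes. Resuspend each pellet to its supernatant's volume and report S/(S + P) from their fluorescence. Grow soluble mEGFP at every temperature to reveal differences in lysis.

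Not all laboratories see this bias, so the instructor should first try both methods on split cultures. Good extraction only after sonication, when mEGFP extracts fully either way, would suggest aggregation.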